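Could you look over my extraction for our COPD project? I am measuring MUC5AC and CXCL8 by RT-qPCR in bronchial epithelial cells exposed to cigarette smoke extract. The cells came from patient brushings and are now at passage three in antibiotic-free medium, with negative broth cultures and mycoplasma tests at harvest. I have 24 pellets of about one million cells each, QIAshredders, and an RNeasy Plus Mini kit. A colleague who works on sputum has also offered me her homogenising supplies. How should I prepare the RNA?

Use the standard kit protocol with your QIAshredders. Your colleague's sputum needs more because it carries bacteria, which probably survive the lysis buffer and keep their DNA from being captured by the gDNA eliminator column. Such samples benefit from 5 minutes of vortexing with small ceramic beads before that column. Your cells have been passaged without antibiotics and have tested clean, so beads would have no bacteria to break.

1. Add 10 µL of beta-mercaptoethanol per mL of Buffer RLT Plus in a fume hood. Resuspend each pellet in 350 µL and vortex.
2. Spin the lysate through a QIAshredder for 2 minutes at full speed to reduce its viscosity.
3. Transfer it to the gDNA eliminator column and spin for 30 seconds at 8,000 × g or more. Keep the flow-through.
4. Mix in 350 µL of 70% ethanol, load the RNeasy column, and spin for 15 seconds at the same speed.
5. Wash with 700 µL of RW1 and then 500 µL of RPE, spinning for 15 seconds each time and discarding the liquid. Wash with another 500 µL of RPE for 2 minutes.
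6. Move the column to a fresh tube, add 30–50 µL of RNase-free water, and spin for 1 minute to elute.
7. Measure concentration and purity by absorbance. You can read RNA integrity numbers normally, since there is no bacterial RNA to confuse the trace.
8. Reverse transcribe equal amounts and run your qPCR with no-template and no-reverse-transcriptase controls. The latter will reveal any residual human DNA that your primers amplify.
9. Normalise to reference genes that stay stable under smoke exposure, and compare each exposed culture with its own donor's untreated control.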